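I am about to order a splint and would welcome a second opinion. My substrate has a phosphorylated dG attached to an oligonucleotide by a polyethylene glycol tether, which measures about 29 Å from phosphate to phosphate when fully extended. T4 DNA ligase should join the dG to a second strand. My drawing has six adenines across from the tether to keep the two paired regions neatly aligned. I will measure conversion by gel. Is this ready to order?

Change the spacer first. Six stacked adenines span about 29 Å, which your tether reaches only when pulled straight. Its typical span is 0.79 times its extended length, or about 23 Å.

For n stacked bases, with m = n + 1, the span in ångströms is √[(3.3m)² + (20 sin(17.3° × m))²]. Three bases give about 23 Å, so order splints with two, three and four thymidines. Thymidines forgive excess length, probably by looping out, whereas stacked adenines can keep the ends apart. The calculation is based on hexaethylene glycol, so treat three as a prediction and let your gel decide.

Combine 3.3 µM substrate with 4 µM ligase and 1.25 equivalents each of splint and acceptor, using no more than 33 µM ATP. Sample over time at 20°C, alongside a mismatched splint, and run a denaturing gel. Persistent substrate points to the spacer. A band about one nucleotide above substrate is probably adenylate, which calls for less ATP, a pairing check or more time.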